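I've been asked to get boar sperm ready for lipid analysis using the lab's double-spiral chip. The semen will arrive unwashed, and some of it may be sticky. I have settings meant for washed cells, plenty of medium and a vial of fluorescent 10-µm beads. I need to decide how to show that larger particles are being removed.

Ordinarily I would dilute, sort once and count sperm, but that count can look fine while contaminants come straight through. In highly viscous human semen on a double spiral, most 10-µm beads move to the sperm outlet on the first pass, even diluted 50-fold, and the sperm don't budge from their normal position. Recirculating fixes it there: after one or two bad passes separation recovers, and four take out almost every bead.

I can't assume either the trouble or the cure carries over to boars. So I'll put beads into a spare portion of my stickiest sample at working dilution, and into medium alone, and sort each once at an identical flow. If the semen puts a far bigger proportion of beads in with the sperm, I have the problem.

Then my move is to try four passes, keeping only the outer output for each reload and tallying beads and sperm as I go. I need volume to spare over the dead space, since the human protocol takes 50 mL down to around 3 mL. The paired bead runs go first on my schedule.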